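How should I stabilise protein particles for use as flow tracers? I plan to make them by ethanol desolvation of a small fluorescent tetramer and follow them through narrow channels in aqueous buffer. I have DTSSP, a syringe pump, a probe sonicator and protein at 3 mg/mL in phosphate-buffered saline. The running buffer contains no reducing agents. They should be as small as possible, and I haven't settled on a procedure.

Best answer: People often distrust a cleavable crosslinker for tracers, but your buffer has no reductant to open its disulfide. The real decision is whether fixation happens during assembly or after it. Molecules forced together make many temporary contacts, and a linker present at that stage probably preserves some that would have come apart, joining small clusters into larger ones.

For you, ethanol does the forcing and DTSSP the linking. Putting both in one pot sounds like a way to catch particles while they are tiny, but you would risk bulkier tracers that lodge in your channels.

With a small tetramer, DTSSP present during desolvation can increase diameter as its amount rises, and the smallest particles form without it. So take 1 mL of protein alone and add 4 mL of absolute ethanol at 1 mL/min, stirring at 600 rpm. Spin for 15 minutes at 15,000 × g and sonicate the pellet into 1 mL of amine-free buffer. Now add DTSSP to 5 mM and stir for an hour at 4 °C. Quench with 30 mM Tris, pH 7.4, for 15 minutes, pellet at 20,000 × g for 30 minutes in the cold, and redisperse.

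Around 180 nm is a reasonable hope, though the evidence comes from one protein. Measure your own diameter and recovery, and put a minimal dose into the desolvation only if the unfixed cores won't survive in buffer.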